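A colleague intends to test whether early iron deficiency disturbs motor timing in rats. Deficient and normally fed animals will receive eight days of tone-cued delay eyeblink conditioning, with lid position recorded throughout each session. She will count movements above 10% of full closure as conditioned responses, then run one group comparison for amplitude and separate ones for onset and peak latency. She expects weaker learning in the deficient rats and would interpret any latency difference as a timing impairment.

The most important change is to examine size and timing together. She should plot amplitude against onset and peak latency for each diet, and see whether the deficient rats make smaller movements, differently timed movements at the same size, or both.

Her separate tests cannot tell these apart. In mice, a 10% criterion appears to pick up small, untimed movements, although the support for this is only anecdotal and it cannot be assumed for rats. If such movements made up more of the deficient group's detections, they might imitate the impairment she is looking for.

Next she should fit each latency against diet, allowing for repeated trials within rats, and repeat the fit with each trial's amplitude as a covariate. The adjustment is behaving properly if it agrees with a comparison of large responses of similar size from both diets.

She should then pass stimulus-free recording through the detector, leaving the threshold, window length and any prior stability rule untouched. Pre-tone baselines that have already passed a stillness screen would give too low a count. The stimulus-free detection rate divided by the cued rate gives a rough false share for each diet.

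If false detections prove common, the first thing to try is a refit with a stricter criterion. Its value has yet to be demonstrated, so she must verify that stimulus-free detections fall away while enough responses from deficient rats remain.

Can she count on the adjustment to settle the matter? She cannot. It is workable, but it has no proven advantage over other approaches, and if small movements are really half-formed learned blinks, it could hide a true effect of iron deficiency.

Her original analysis should stand if the fits agree, and also if they differ while false detections are rare. If the deficient rats carry more false detections and adjustment reduces the timing gap, she should headline the adjusted estimate and print the unadjusted one next to it.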